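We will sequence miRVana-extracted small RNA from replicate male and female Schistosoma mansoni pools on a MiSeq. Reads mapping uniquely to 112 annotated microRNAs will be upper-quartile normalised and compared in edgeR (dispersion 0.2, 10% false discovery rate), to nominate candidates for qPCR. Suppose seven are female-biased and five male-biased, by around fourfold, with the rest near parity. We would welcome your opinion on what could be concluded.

The obvious reading is that most of these microRNAs have similar relative abundance in the two sexes, while twelve are good candidates for sex-biased expression.

The choice of normalisation could undo this if the upper quartile differed between the sexes for compositional reasons, which is conceivable with only 112 features. However, a scaling error multiplies every male-to-female ratio by the same factor. It would move the bulk of the microRNAs away from parity together, and it could not push seven one way and five the other. Here about a hundred sit near parity, which is what appropriate scaling should give. Another reasonable method, such as TMM, would centre on much the same majority. It might move a borderline candidate across the significance threshold, but would leave fourfold differences largely intact.

The straightforward reading therefore holds. Those that pass the 10% false discovery threshold can be reported as candidate female-biased or male-biased microRNAs in whole worms, with roughly one false discovery to be expected among twelve, and taken forward to qPCR as planned.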